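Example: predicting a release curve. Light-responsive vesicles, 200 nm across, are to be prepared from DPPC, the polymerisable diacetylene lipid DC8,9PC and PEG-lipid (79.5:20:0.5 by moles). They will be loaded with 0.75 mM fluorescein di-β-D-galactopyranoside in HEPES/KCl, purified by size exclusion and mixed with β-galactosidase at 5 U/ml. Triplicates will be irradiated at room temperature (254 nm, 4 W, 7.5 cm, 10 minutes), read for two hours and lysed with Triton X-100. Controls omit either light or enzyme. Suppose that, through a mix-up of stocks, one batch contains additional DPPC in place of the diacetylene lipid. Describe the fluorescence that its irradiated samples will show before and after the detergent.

Without the diacetylene, I have almost pure DPPC, well below its 41 °C transition and with nothing that absorbs appreciably at 254 nm. The substrate should stay inside, away from the enzyme. If that prediction failed despite good controls, which step would I suspect?

I'd look first at irradiation of the enzyme, since the dark control never tests it and the enzyme-free control cannot. Damaged enzyme could give a flat trace even from leaking vesicles. A dose of roughly 1 J/cm² might cost some activity, but hiding release for two hours would take nearly complete inactivation. That is unlikely, and the detergent step would expose it.

Could the lamp instead warm the vesicles until they leak? That needs a rise of more than about 15 °C, which is implausible from 4 W at 7.5 cm in ten minutes.

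I therefore expect low, nearly flat fluorescence for the two hours, much like the unirradiated control, with at most a slight drift from residual external substrate or slow leakage. Triton will then free the trapped substrate, and fluorescence will climb strongly as the enzyme converts it to fluorescein, showing that the vesicles were loaded but unresponsive to light.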